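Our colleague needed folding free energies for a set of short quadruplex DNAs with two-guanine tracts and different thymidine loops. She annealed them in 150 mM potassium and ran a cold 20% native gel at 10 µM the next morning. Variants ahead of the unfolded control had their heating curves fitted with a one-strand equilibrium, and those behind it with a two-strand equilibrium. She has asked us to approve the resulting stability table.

The table should wait, because the gel cannot justify the two-strand fits. Loop topology alone can place a two-tetrad monomer behind its unfolded strand, in the same zone as multimers. Fitting that monomer as a dimer gives the wrong free energy and predicts a concentration dependence that does not exist. She should choose each model as follows.

1. Leave the annealed samples cold for about two weeks. Rerun each beside the same oligonucleotide in lithium, remembering that this slightly outruns unfolded DNA in potassium.
2. Collect both heating and cooling curves near 10 µM, at 295 nm and 0.2°C per minute. Hysteresis suggests multimers and also rules out an equilibrium fit. Overlap supports a monomer but does not prove one.
3. Obtain imino proton spectra. Expect eight peaks from a two-tetrad monomer, several beyond 12.0 ppm. Multimers have at most about two above 11.7 ppm. The positions matter because a symmetric dimer can match the count.
4. Exchange into D2O. These monomers lose their imino signals straight away, whereas multimers protect some overnight.
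5. Reduce DNA and potassium tenfold in separate samples, and assign peaks that gain relative intensity to monomers. Since [dimer]/[monomer] = K × [free monomer], where K is the association constant, a dimer prominent in the NMR tube may barely exist in her cuvette.
6. Compare circular dichroism with mobility. A deep 265 nm trough and a very fast band suggest a basket. A shallow trough suggests a chair, clockwise when fast and anticlockwise when slow. Few slow chairs have been assigned, and topology needs two-dimensional NMR confirmation.

Loop lengths provide a cross-check. Single-nucleotide loops favour multimers, while a central loop of two between outer loops of three suggests the slow chair.

She can then refit using the strand number supported at the melting concentration. Any variant with only a slow band should remain unassigned, without a free energy.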